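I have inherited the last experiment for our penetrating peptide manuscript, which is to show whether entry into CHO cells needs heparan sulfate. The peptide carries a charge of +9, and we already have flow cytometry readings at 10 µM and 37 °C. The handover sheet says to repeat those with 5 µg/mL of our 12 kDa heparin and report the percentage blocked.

I cannot assume there will be any blocking. Long chains loaded with excess peptide can lift uptake severalfold, probably because cells endocytose the resulting clumps.

Am I in that range? My chains come to 5/12, or 0.42 µM, giving 24 peptides per chain. Capacity is roughly chain charge over peptide charge, 55/9, or six. So a rise is possible. A fall is possible too, since labs get differing results and small doses sometimes inhibit.

What I need most, then, is a titration. I will use 0, 2, 5, 20, 60 and 150 µg/mL. Sites match peptide around 20, and my competition control belongs at 60 or above, where sites are in threefold excess. The mixtures go onto cells unfiltered, and I will check them and peptide alone by light scattering.

If a dose enhances, I will blame aggregates only if particles are present, a 20-residue heparin fragment gives no boost, and that dose inhibits at 4 °C relative to a cold peptide-only control. Heparinase-treated cells will test the manuscript's claim independently.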